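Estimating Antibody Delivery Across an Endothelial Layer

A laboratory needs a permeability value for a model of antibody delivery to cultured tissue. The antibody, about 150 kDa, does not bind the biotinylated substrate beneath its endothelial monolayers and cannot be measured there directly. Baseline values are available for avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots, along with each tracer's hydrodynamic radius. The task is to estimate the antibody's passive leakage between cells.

Sort the calibration tracers by route, since a size curve is meaningful only within one route. Plot log permeability against radius for the two proteins, and interpolate roughly at the antibody's radius. Leave out the dots. They apparently traverse cell bodies and can register some four times avidin's permeability despite their bulk. Including them would flatten or reverse the curve and inflate predicted delivery.

Support for this assignment comes from a single culture system. Check it by locating deposits: after stimulation, proteins should mark junctions, whereas dots should spread across cell bodies.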